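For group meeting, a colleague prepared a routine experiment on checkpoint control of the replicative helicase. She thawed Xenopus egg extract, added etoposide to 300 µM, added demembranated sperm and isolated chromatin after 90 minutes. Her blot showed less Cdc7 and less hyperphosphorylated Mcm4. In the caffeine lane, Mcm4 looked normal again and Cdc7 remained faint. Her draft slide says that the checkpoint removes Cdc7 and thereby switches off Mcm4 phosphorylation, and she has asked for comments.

The order of addition undermines this conclusion. Topoisomerase II loads quickly as sperm decondense, and etoposide already in the tube traps it there. The nuclei stay small and recruit less Cdc7, probably because assembly and import are impaired. The faint Cdc7 in the caffeine lane indicates that this loss is independent of the checkpoint.

The Mcm4 rescue shows that the checkpoint is necessary, but leaves open whether it is sufficient. Cdc7 normally outruns the checkpoint-recruited phosphatase PP1, so the fall probably required both changes. The slide should report them separately.

She should repeat the experiment with sperm added first at 23 °C, and etoposide added at about 30 minutes, after confirming nuclear formation. The timing evidence is qualitative and other groups' results are mixed, so she should also include additions at 0 and 15 minutes, running all three with and without 5 mM caffeine. At matched times after sperm addition, she should measure nuclei and blot topoisomerase II, Cdc7, Mcm4 and PP1. Late addition should preserve nuclear size, Cdc7 and the Mcm4 shift, and she must verify separately that it still activates the checkpoint.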